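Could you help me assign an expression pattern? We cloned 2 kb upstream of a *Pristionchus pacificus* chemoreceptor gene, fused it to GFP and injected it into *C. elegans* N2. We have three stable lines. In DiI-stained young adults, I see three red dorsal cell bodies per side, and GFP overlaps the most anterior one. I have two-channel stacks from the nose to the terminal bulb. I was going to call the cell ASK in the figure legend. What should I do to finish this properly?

ASK is the right reading. Names for this row become a problem when the *C. elegans* map is carried into another species, where different neurons can take up dye and produce a similar pattern. In *P. pacificus* itself, the row is most likely ADF, ASK, ADL. Your promoter comes from that species, but the stained neurons belong to N2, so the standard map applies.

1. Orient each stack. Use the nose and pharyngeal bulbs for the long axis, and establish which side is dorsal. Set aside animals that are too twisted to read.
2. Name the dorsal row ASK, ADL and ASI from anterior to posterior. The other filled amphid neurons, AWB, ASH and ASJ, lie more ventrally.
3. Check the overlap in single optical sections. A projection can superimpose cells at different depths, so green and red should outline the same cell body through consecutive planes.
4. Exclude bleed-through. Image an unstained transgenic animal and a stained animal without the transgene at the same settings, acquiring the channels sequentially.
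5. Score both sides in several animals from each line. Extrachromosomal arrays are mosaic, so a cell will sometimes lack GFP. Record any additional green cells as well.
6. Prepare the figure with separate channels, a merge, a scale bar and labels on all three dorsal cells.

You can then write that the *P. pacificus* promoter drives GFP in *C. elegans* ASK. There is no need to rebuild the cell map for that claim. Keep the host species in the legend, because a promoter need not be active in the same neuron in its native animal.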